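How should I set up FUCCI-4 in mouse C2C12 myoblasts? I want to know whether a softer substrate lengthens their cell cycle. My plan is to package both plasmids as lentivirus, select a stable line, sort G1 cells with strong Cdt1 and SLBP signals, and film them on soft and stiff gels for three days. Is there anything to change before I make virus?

Best answer: I would change one plasmid and your gate.

Take H1-Maroon1 out before packaging. This histone marker may slow proliferation in lentivirally transduced U2OS cells, although the fusion itself is not the proven cause, and a slow line would distort your cycle times. Cdt1, SLBP and Geminin resolve G1, S, G2 and M in U2OS and MCF7, and the deletion is cheap enough to make in myoblasts too. Cut the mTurquoise2-SLBP plasmid with EcoRI, gel-purify the backbone, religate it and sequence the junction. After selection, count the line alongside parental C2C12 for three to four days. If it falls behind, revisit viral dose, selection and the other reporters.

Picking the strongest signals is tempting, but U2OS and MCF7 cells brightest for both Cdt1 and SLBP have low Ki67 and high p21, markers of quiescence or senescence. In U2OS they cycle late, and some sit arrested for days. Exclude that corner in your myoblasts as well. At least 48 hours after splitting, sort cells with low Geminin, low Cdt1 and moderate SLBP onto your gels.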